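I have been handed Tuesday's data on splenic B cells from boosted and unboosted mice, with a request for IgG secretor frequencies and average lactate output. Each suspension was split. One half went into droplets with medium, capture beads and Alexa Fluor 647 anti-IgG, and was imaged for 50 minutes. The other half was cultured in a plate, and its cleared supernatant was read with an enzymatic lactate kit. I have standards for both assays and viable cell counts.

B cells, A647 and a lactate kit make me ask where each reagent was. When live B cells share a droplet with the enzymatic mix, some can destroy the dye's fluorescence, leaving their IgG unmeasurable and the remaining sample skewed. That takes cells, kit and probe together. Here the kit only ever touched cleared supernatant in a plate. These droplets are already kit-free, so I have no reason to add compatibility runs or a scavenger control.

I will do the usual analysis. I will select droplets containing one cell, remove tracking failures and check empty neighbors for ordinary photobleaching. Then I will convert bead-to-droplet ratios to IgG concentrations with the calibration curve. The slope over time, multiplied by droplet volume, gives each secretion rate. Secretor frequency is the share of analyzed cells above our detection limit.

For lactate, I will subtract the medium blank, convert concentration to amount, and divide by viable cell number and culture time. That gives a population average, as requested. I will summarize both readouts per mouse and compare the groups.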